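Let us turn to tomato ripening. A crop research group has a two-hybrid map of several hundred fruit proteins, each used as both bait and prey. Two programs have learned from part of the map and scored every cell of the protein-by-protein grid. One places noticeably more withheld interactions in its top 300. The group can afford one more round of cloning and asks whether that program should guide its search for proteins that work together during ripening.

Picture the diagonal of that grid, where each protein meets itself. It is typically far richer in positives than the surrounding cells. A program can collect hits there, and have them confirmed in yeast, without ever connecting two ripening proteins. Ask how many of each program's 300 picks lie on it. Now strike the diagonal from the predictions and the withheld answers, leave out training pairs, take the best 300 remaining, and compare hit fractions again. Let that result guide the cloning. Compare the diagonal predictions on their own, as a test of finding homodimers.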